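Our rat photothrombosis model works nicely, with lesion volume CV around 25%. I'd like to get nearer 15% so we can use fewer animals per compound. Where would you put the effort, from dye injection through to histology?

I'd put the effort into dye delivery first and light delivery second. Going from 25% to 15% would cut the required group size by up to about 60% for the same percentage effect. Before changing anything, have existing sections retraced blind and plot volumes by day, operator and surgery order. Poor agreement between tracings points to measurement, shifts between days to dye or lamp, and occasional small lesions to failed injections.

1. Give rose bengal through an intravenous catheter, checking patency first, since intraperitoneal dosing and partly missed tail injections vary considerably. Keep your established dose, typically 10 to 20 mg/kg, and use one lot, freshly dissolved, filtered and protected from light. Pump it in over a fixed time and start illumination after an identical delay, because it clears quickly.

2. Measure power at the skull position before each rat, after warming up the source, and hold it within about 5%. Fix the height, angle and coordinates stereotaxically, and use an opaque mask. A 5% change in spot diameter changes its area by about 10%.

3. Standardize the skull by using one narrow age and weight range and keeping the bone free of blood and equally moist. Thinning helps in older rats, but uneven thinning adds variation.

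4. Hold body temperature at 37 ± 0.5°C with feedback control, match anesthetic depth and duration, and monitor oxygen saturation. Check that the light isn't heating the skull. Rats can cool after waking from isoflurane because thermoregulation is slow to recover, so keep recovery cages half over a 37°C mat for about six hours. Whether this adds to your spread is uncertain, so check temperatures in a few rats through the first hour or two.

5. Collect at a fixed time, since swelling and later shrinkage change the volume. Sample 10 to 12 evenly spaced sections through the lesion, correct for edema and measure blind. Thick 2 mm TTC slices are too coarse for small lesions.

Try the changes together in 10 to 12 rats, but confirm across further cohorts before shrinking groups, because a CV from so few is imprecise. If you stall near 20%, share vehicle controls across concurrently tested compounds or, for delayed dosing, use pretreatment MRI volume as a covariate.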